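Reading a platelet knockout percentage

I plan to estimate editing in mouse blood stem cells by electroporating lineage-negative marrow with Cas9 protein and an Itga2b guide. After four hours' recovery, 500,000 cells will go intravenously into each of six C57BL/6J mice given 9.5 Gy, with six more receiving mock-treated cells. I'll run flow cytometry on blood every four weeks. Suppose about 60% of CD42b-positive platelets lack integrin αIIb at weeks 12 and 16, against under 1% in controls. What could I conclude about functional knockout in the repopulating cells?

Let's start with what the cytometer sees. CD42b identifies platelets through a complex that doesn't need αIIb, so knockout platelets stay in our gate. The αIIb antibody then reports whether the parent megakaryocyte made surface protein, and a negative generally means both alleles were disabled. If editing had failed, we would see what the mock group shows, under 1% negative. Debris or poor staining therefore cannot plausibly explain 60%.

What could hide knockouts? Without a donor marker, platelets from surviving host marrow look like unedited donor platelets. We can size this by dividing the observed fraction by the donor share. With 5% host platelets, the donor knockout fraction is 63%, and with 10% it is 67%. For the true value to be 80%, a quarter of platelets would have to come from the host. But 9.5 Gy is myeloablative in this strain, and 500,000 lineage-negative cells is a generous graft, even after electroporation losses. We would expect a small host contribution, moving our answer by a few points.

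Could we be reading transient progenitors, or selection among platelets? Mouse platelets last about five days, and short-lived progenitors have largely finished contributing by 12 to 16 weeks, so a steady value points to durable repopulating cells. Losing αIIb impairs aggregation but leaves platelet production and lifespan broadly intact, so it should not skew the proportion much.

We can conclude that roughly 60% of long-term platelet output comes from cells with functional Itga2b knockout, which is a reasonable and slightly conservative estimate for the engrafted repopulating cells. It measures loss of protein, usually biallelic, so the fraction carrying any edit is probably higher. A donor marker would refine the figure, but we don't need one to conclude that knockout was efficient and durable.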